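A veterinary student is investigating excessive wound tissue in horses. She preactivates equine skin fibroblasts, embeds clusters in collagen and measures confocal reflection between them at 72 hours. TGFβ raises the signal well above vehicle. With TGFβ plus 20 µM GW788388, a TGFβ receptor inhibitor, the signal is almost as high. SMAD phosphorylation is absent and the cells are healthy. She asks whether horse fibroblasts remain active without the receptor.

The telling detail is that her only dose is 20 µM, a level at which this inhibitor can lose the suppression it gives at low micromolar doses.

**Question 1. Why do her controls fail to establish receptor independence?**

They show that SMAD is blocked in living cells, but they cannot detect remodeling caused by the compound. These inhibitors can have a U-shaped dose response. LY2109761, for example, can inhibit near 2 µM but stimulate remodeling through MEK–ERK at 20 µM, even without TGFβ, while passing both her checks. Such stimulation can cancel the whole inhibitory effect.

**Question 2. Which experiment should she do next?**

She should go down in dose and add wells containing inhibitor alone. Keeping her vehicle and TGFβ controls, she should test 0.25, 0.74, 2.2, 6.7 and 20 µM with and without TGFβ. The drug goes in 90 minutes ahead, with DMSO equalized at no more than 0.2%. If cells are scarce, about 2 and 5 µM are the best choices, since 10 µM may already be too high.

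For each dose, inhibition is (T − D)/(T − C), where T is reflection with TGFβ, D with both agents and C with vehicle. She should examine the points before fitting, because a sigmoid conceals a reversal. She should also measure SMAD activity, death and phospho-ERK over total ERK, then adopt the lowest dose that silences SMAD and curbs remodeling without activating ERK or killing cells.

**Question 3. How should she interpret the outcome?**

Suppression at lower doses supports receptor dependence, and drug-only signal above vehicle reveals stimulation. A nontoxic dose of PD0325901 can then test the need for MEK, although it cannot identify the stimulus, because TGFβ-driven remodeling also needs MEK. Independence becomes plausible if remodeling persists at every SMAD-silencing dose and the drug alone adds nothing. The evidence comes from limited work in human cells, with the mechanism examined only for LY2109761, so her own titration must decide.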